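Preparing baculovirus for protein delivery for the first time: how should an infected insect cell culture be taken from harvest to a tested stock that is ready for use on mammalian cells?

Harvest about 48 to 72 hours after infection, ideally with viability above 80%, to limit debris and free protein. Work aseptically throughout and filter only before concentration. Filtering the final stock can severely reduce soluble protein delivery even when titre survives, probably by damaging the envelope that holds the cargo.

Remove cells at 500 g for five minutes, clarify at 4,000 g for ten, and pass the dilute supernatant through a 0.45 µm PVDF filter. Layer it over sterile 25% sucrose in PBS in sterile tubes and spin at about 80,000 g for 75 to 90 minutes at 4°C. Drain, add cold sterile PBS at a hundredth of the starting volume, and let the pellet soften for a few hours before pipetting gently. Aliquot without filtering again, keep it dark at 4°C and use it within two weeks. A sucrose gradient is better if you need to separate virions from vesicles.

Measure titre by plaque assay or endpoint dilution, check sterility, and blot for cargo and VP39. Enclosed cargo should resist protease unless detergent is added.

Finally, try 1, 5 and 25 µL per well on 293T cells in a 24-well plate. After four hours, trypsinise, wash and measure cargo, preferably by an activity that requires cytosolic access. Include untreated cells, a 4°C binding control and cycloheximide to exclude new synthesis. Dose later batches and judge any added handling step by this assay, because titre alone does not predict delivery.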